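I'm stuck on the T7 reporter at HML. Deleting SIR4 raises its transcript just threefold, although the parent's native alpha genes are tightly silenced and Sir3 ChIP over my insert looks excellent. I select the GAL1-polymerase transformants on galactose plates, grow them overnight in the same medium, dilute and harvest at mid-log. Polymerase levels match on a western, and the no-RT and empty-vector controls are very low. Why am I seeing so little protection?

My best bet is that you are exposing the locus to polymerase for too long. Your cells have had GAL1 fully on since transformation, and silenced chromatin can block T7 polymerase strongly at first but leak with prolonged exposure, leaving only a few-fold repression. The polymerase may exploit brief openings, perhaps during replication, although the mechanism is uncertain. Matching westerns do not exclude this, because both strains have had the same long exposure.

Retransform and select on glucose, keeping the cells off galactose until induction. Grow in selective 2% raffinose to early log phase, since glucose would delay induction. Add galactose to 2% and take RNA at 0, 15, 30, 60, 120 and 240 minutes from the parent and sir4 strains, checking polymerase levels again at these times. Plan to compare at about two hours, but confirm for your HML construct that the sir4 signal is then strong while the parent is still near baseline, and report the induction time with the ratio. Ideally, normalise to the same T7 cassette at a euchromatic site. A large early difference that shrinks with longer exposure would confirm the explanation. If induction is too abrupt, use a weakened GAL1 promoter or a titratable estradiol system, since lowering galactose tends to give a mixture of on and off cells.

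There are two other possibilities worth considering:

- Sustained T7 transcription may be disrupting silencing locally. If your Sir3 ChIP and alpha measurements came from glucose cultures or cells without polymerase, repeat them under your actual harvest conditions. Loss of Sir3 only when polymerase is present would point to this, and short induction should help here too.
- Threefold may be the real protection at your insert. T7 polymerase is a small, single-subunit enzyme that needs none of the Pol II machinery, and Sir chromatin does not repress all promoters equally. Nucleosomes also still impede T7 in the sir4 strain. Suspect this only if the ratio stays constant at early times and low polymerase levels.

Your low no-RT and empty-vector signals already argue against DNA contamination and Pol II readthrough, so I would not rebuild the reporter. If the ratio holds at threefold, check it with an independent probe, such as a short methyltransferase pulse or restriction digestion of nuclei, and report it as partial protection.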